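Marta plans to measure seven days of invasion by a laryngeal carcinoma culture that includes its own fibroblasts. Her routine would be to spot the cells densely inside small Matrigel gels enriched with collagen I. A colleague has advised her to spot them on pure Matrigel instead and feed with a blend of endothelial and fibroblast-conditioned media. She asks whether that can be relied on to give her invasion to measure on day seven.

Yes. For head and neck cultures spotted on the surface, this gives large, invasive tumoroids and an intact gel for seven days. Her routine collagen gels would contract and break down at around day five, before her measurement. The medium is essential, because Matrigel with ordinary serum medium yields small, non-invasive tumoroids.

Marta should set 30 µL of pure 4 mg/mL Matrigel per well for two hours, spot 5,000 cells on top, and feed with complete Endothelial Cell Growth Medium 2 mixed 1:1 with DMEM/F12 containing 10% serum and conditioned by cancer-associated fibroblasts.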